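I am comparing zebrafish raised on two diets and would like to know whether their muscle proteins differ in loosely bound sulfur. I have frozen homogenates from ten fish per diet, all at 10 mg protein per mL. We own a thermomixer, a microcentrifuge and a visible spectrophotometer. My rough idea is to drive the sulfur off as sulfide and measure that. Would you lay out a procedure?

Use hot alkali with a zinc trap, and add no reductant. You may come across a recipe containing ascorbate, but it is unnecessary at 37 °C and costs much of the yield in NaOH at 80 °C. Why it interferes is unsettled.

Pipette 50 µL of homogenate, which gives you 0.5 mg protein. Resist loading more than 1.25 mg. Follow with 100 µL of 0.4 M trisodium phosphate, which releases about as much as NaOH with better repeatability, and 50 µL of 0.5 M SDS to hold the muscle protein in solution. Potassium phosphate is unsuitable because it precipitates the detergent.

Next comes 15 µL of 10% zinc acetate, giving roughly 40 mM. It has to be there before the tubes get hot. Add it afterwards and you will keep only about a fifth of your signal.

Close the tubes and shake for 45 minutes at 95 °C. If your mixer stops at 80 °C, begin with an hour and use a time course to find where the yield flattens.

Spin for 2.5 minutes at 8,000 g and give the pellet three washes in phosphate-buffered saline. Add 200 µL water, then 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Let methylene blue form for 30 minutes.

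For a much lower background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH, dry down the top layer and take it up in 25 mM HCl. Measure at 663 nm against blanks and sulfide standards handled the same way. Nanomoles divided by milligrams of protein gives µmol/g.

Include albumin alone, expecting around 270 µmol/g, and spiked into homogenate to check recovery. A cysteine-free protein should stay below 5 µmol/g. Compare the diets in terms of alkali-labile sulfur. Ordinary disulfides contribute, so a claim about polysulfides would need independent evidence such as mass spectrometry.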